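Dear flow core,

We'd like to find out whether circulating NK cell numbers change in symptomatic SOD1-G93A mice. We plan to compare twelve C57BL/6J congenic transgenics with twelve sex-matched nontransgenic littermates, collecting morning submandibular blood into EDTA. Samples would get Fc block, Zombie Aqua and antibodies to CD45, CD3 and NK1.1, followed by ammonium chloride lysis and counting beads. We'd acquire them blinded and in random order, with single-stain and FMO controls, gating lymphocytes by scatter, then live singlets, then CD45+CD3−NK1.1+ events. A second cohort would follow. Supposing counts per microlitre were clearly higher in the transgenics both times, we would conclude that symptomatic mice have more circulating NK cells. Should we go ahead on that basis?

Let's picture both cohorts showing higher counts, with clean staining controls, and ask how we could still be wrong. We might have counted the wrong cells, since NK1.1 detection depends on strain and a mixed B6/SJL colony could complicate it. But these are C57BL/6J congenics and their littermates, so both groups carry the recognised allele. The CD3 gate removes NKT cells, and other NK1.1-positive innate lymphocytes are too scarce in blood to explain a clear rise.

Next we go back to the conversion from events to cells per microlitre, which single stains and FMOs cannot check. Cells lost before the beads go in would lower the count, as would small clots. However, both groups get the same EDTA collection and lysis, and we have little reason to expect greater losses from the controls twice over. Beads also free us from relying on percentages, so a fall in B or T cells would not masquerade as an NK increase. Plasma protein can weaken Zombie Aqua staining, but fresh blood contains few dead lymphocytes, and the scatter gate helps exclude them.

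That takes us back to the mouse. Symptomatic animals may drink less, concentrating their blood, but as a rough estimate, losing a tenth of the plasma volume raises counts by only about six percent. That is unlikely to produce a clear difference in so variable a measurement. Handling stress and time of day also move NK cells into and out of circulation, but both groups get the same morning bleed. Disease could still alter that trafficking, which would matter if we claimed greater NK production or a role in motor neuron loss. We are claiming only that more are in the blood.

I am fairly confident that none of these risks warrants a change. We should go ahead as planned, and a clear increase in both cohorts would support the proposed conclusion.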